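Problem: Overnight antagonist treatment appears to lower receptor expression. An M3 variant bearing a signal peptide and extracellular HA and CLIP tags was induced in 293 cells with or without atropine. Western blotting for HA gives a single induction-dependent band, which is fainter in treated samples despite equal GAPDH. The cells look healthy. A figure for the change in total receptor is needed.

Explanation: A fainter HA band need not mean less receptor. On such constructs, anti-HA may fail to bind the abundant mature, N-glycosylated species despite SDS treatment. A ligand that helps the receptor mature would then appear to remove it.

Action:

1. Switch the primary antibody to an anti-SNAP antiserum that cross-reacts with CLIP. This matters most.
2. Alongside the test samples, prepare parental cells, uninduced cells and cells exposed to about 6 µM tunicamycin from the start of induction.
3. Warm cleared lysates in reducing buffer at 60–65 °C and separate them on a 4–12% Bis-Tris gel.
4. Identify mature receptor on the new blot as the specific upper band that gives way to a lower band with tunicamycin.
5. Subtract background, add both bands and divide by GAPDH. Use mature / (mature + immature) to see whether atropine altered processing.

Limits: Support comes from qualitative blots of a single construct, so compare both antibodies on your own lysates. Do not count on PNGase F to rescue the HA signal, because direct masking by glycans is unproven.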